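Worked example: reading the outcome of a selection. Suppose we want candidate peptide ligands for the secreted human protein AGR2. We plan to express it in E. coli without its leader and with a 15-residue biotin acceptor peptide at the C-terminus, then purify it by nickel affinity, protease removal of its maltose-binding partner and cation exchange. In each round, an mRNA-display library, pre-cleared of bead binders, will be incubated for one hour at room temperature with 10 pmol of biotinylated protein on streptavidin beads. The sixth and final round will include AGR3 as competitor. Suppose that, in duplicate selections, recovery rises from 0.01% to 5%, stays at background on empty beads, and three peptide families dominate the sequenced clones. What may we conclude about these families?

Your recovery measures library molecules retained by loaded beads, so I would ask what else could hold them there. Streptavidin or bead binders could take over a selection, but they would also come down on empty beads, and yours stay at background. Nonspecific sticking of the nucleic acid to AGR2 should have appeared from the first round, and would hardly produce a reproducible 500-fold rise with three dominant families.

The empty beads do lack the biotinylated acceptor peptide and any residual maltose-binding protein, so binders to those could give the same pattern. However, cleavage, cation exchange and biotin capture should leave very little fusion partner, and a short, flexible tag is usually a much poorer target than a folded protein. An occasional tag binder is possible, but three such families are unlikely.

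You can reasonably conclude that these families are candidate ligands for recombinant AGR2, which is what you set out to find. Their abundance does not rank their affinities, and one round of AGR3 competition favours selectivity without demonstrating it. Synthesise a representative of each family and measure binding to untagged AGR2 and AGR3, with scrambled peptides as controls.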